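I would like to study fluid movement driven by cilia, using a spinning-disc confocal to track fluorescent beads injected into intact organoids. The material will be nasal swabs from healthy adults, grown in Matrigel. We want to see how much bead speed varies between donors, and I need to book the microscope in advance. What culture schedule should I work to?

Most people would borrow a lung schedule and differentiate straight after expansion. However, nasal organoids usually expand solid, and any remaining so offer scarcely any beating cilia to move beads.

Four days in Advanced DMEM/F-12 without growth factors enlarges lumens, and a further 6–10 days in PneumaCult-ALI with 10 µM DAPT produces dense beating. It won't necessarily outperform switching directly, and findings vary by lab. Try both on each donor, scoring all organoids for lumens and beating 10 and 14 days after withdrawing expansion medium. Book around the direct route unless pretreatment clearly yields more beating organoids.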